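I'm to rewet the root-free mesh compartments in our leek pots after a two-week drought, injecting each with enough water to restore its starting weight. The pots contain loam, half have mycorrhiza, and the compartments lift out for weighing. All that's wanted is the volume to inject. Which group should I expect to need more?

This resembles those comparisons where a partition hampers the control and flatters the treatment. Drying loam can lose contact with mesh, probably by shrinking, and hyphae apparently bridge the gap. That misleads anyone who takes the difference as a benefit in undivided soil.

But I'm making no such leap. The gap may well form, yet water lost from these compartments needs replacing however it left, and water stranded there doesn't.

I expect the colonized ones to need more, though the balance will decide. I'll weigh each compartment, subtract that from its starting weight and inject one millilitre per missing gram. Those uncorrected losses are exactly the quantities I want.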